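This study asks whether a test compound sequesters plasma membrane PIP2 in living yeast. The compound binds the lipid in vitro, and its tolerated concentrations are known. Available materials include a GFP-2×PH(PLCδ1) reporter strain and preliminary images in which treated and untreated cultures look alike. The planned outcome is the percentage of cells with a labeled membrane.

Rationale. Unchanged labeling at normal PIP2 levels will be considered inconclusive, since the reporter probably outcompetes some active binders. The primary analysis will therefore use partly depleted cells.

Design. Strains expressing myristoylated or kinase-dead p110α will be shifted from raffinose to 2% galactose for five hours, with compound or vehicle. Each group will contribute over 100 cells in each of at least three experiments, with final numbers set by a pilot in the active strain.

Validity requirement. Active enzyme alone must give intermediate labeling. Otherwise induction will be adjusted, because too little or too much depletion can hide an effect.

Primary contrast. Using the percentage labeled in each experiment, we will calculate:

D = (active, vehicle − active, compound) − (kinase-dead, vehicle − kinase-dead, compound).

We will report mean D with its confidence interval. Sequestration predicts a positive value.

Confirmation. Without the reporter, a tolerated dose should inhibit cells expressing soluble p110α more than kinase-dead controls on the same galactose medium.

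Limits. The design derives from neomycin alone. Distinguishing sequestration from depletion will require measuring total PIP2.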